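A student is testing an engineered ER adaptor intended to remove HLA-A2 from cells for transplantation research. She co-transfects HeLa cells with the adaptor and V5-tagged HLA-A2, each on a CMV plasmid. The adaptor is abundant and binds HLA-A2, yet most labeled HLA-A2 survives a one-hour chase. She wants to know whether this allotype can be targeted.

Question 1: Why might a susceptible protein survive here?

Answer: CMV-driven production may exceed the capacity of endogenous ER-associated degradation, which additional adaptor cannot expand.

Question 2: What should she change, and in what order?

Answer: She should express HLA-A2 from a weaker promoter, such as SFFV U3, find its lowest reliably quantifiable dose, and only then optimize the adaptor.

Question 3: Evidence for this explanation is limited, so how can she test it?

Answer: She can reduce HLA-A2 while holding adaptor and total DNA constant. A smaller surviving fraction means high expression was disguising degradation.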